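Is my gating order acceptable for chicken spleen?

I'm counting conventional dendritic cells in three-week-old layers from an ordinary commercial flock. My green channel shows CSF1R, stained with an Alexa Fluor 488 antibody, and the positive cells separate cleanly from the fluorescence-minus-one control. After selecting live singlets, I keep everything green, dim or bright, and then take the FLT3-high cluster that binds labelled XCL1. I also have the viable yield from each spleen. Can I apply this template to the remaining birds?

Yes, you can keep that order.

Starting with a green gate causes trouble when the colour comes from the CSF1R-eGFP transgene. In those birds, roughly one splenic conventional dendritic cell (cDC) in five has little or no eGFP, although it carries as much surface CSF1R as the others. Selecting on the reporter removes those cells before FLT3 and XCR1 can identify them.

Your birds are commercial layers, and your green signal comes from an antibody bound to the receptor itself. There is no transgene to fall out of step with the protein. Chicken cDCs carry surface CSF1R, your stain is well resolved, and you already include its dimmer positives, so this is a reasonable parent gate.

Carry on with live singlets, then CSF1R-positive cells, then FLT3-high cells that bind XCL1. Place the XCL1 boundary using its own fluorescence-minus-one control, and the FLT3 boundary at the bottom of the distinct bright cluster. For each bird, divide the final gate's events by all live singlet events and multiply by the viable yield. That gives the number of cDCs recovered.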